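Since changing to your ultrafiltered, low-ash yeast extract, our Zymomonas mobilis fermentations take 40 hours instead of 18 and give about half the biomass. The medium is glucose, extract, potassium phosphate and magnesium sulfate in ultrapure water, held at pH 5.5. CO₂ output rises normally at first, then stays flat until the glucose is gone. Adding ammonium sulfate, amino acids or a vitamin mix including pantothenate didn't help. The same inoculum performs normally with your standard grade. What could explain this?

My best bet is trace metal deficiency, since low-ash extract and ultrapure water supply little. A flat CO₂ rate suggests growth has stopped while existing cells keep fermenting.

Compare these additions in small cultures, singly and together, against the standard grade:

- Iron is my first suspect, so try 5 mg/L freshly dissolved ferrous sulfate heptahydrate.
- Zinc comes next, at 2 mg/L zinc sulfate heptahydrate.
- Other minerals are less likely, but a complete trace element mix plus 20 mg/L calcium chloride covers them.

For a quicker check, spike a plateaued fermentation with everything. CO₂ output should climb within a few hours.

If nothing helps, ultrafiltration may have removed an organic growth factor. Try blending in 25% standard grade, if your process allows, and send us both lot numbers.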